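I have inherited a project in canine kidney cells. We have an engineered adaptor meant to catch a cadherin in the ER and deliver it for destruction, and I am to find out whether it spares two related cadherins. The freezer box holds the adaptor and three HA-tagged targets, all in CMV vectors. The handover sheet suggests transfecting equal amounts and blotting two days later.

A quick blot could label a cadherin as spared when I had simply made more than the cells could destroy. The adaptor only delivers its target. Ubiquitination and extraction depend on the cell's own factors, and if those are swamped, even a bound target will persist. More adaptor would not cure that, so I must settle target expression first.

First, I will move the cadherins to a weaker promoter and leave the adaptor under CMV. I will try SFFV U3 and measure its output in these cells. Using less CMV plasmid might help, but the cells that take it up could still be overloaded.

Second, I will try 50 to 500 ng of each target per well in six-well plates, topping up with empty vector to a fixed total. I want the lowest level I can quantify reliably.

Third, I need an unrelated HA-tagged protein in the same vector. My fraction remaining will be (cadherin with adaptor / cadherin alone) divided by (control with adaptor / control alone). If this shrinks as I reduce cadherin expression, the higher doses were concealing degradation. I will work where it stops shrinking.

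Fourth, with those levels fixed, I will vary the adaptor. A large excess could drag down normally resistant relatives and erase the selectivity I am looking for. I will also require a known sensitive target to disappear before I call anything spared.

Fifth, I will confirm turnover by pulse-chase. Surface staining will not do, because the surface pool can hold steady while newly made protein is destroyed.

The CMV targets can serve for co-immunoprecipitation, which will tell me only about binding. Support for the promoter change is qualitative, from one effector and substrate family in HeLa, with saturation inferred. If our original plasmids give a steady fraction as expression falls, I can use them after all.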